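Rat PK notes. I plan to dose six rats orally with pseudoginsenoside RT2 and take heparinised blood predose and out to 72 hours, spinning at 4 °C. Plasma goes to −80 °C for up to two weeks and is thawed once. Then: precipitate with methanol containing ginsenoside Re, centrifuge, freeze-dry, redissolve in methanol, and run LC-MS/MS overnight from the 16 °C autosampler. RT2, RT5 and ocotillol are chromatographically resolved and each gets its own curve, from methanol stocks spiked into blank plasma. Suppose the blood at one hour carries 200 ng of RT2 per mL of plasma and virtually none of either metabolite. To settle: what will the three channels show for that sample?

RT2 becomes RT5 and then ocotillol by losing its sugars. Breaking those glycosidic bonds takes strong acid, usually with heat, or suitable glycosidases, which in the rat come mainly from gut bacteria. Rat plasma is rich in esterases, but RT2 has no ester for them to attack.

Could RT2 break down after collection and create false metabolites? That would need appreciable hydrolysis during brief, cold handling near neutral pH, or during two weeks at −80 °C with one thaw. Neither is plausible for this kind of saponin. Methanol then removes the enzymes, and freeze-drying and a night at 16 °C are both mild. Any sugar loss in the ion source would appear at RT2's retention time, so it would not be counted as either metabolite. The plasma standards account for extraction losses and matrix effects.

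The RT2 channel should therefore read about 200 ng/mL, within ordinary assay error of roughly 15%. RT5 and ocotillol should be absent or below their quantification limits at their own retention times.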